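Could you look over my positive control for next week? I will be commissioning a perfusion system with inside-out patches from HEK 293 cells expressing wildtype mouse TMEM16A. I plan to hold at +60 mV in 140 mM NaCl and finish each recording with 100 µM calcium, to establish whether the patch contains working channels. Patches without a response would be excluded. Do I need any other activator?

You don't. A second activator matters for calcium-site mutants such as D734R, which remains closed in 10 mM calcium but opens in 10 mM chelator-free cadmium. Your channels are wildtype, so 100 µM calcium opens them fully, whereas the same concentration of cadmium would activate them poorly.

Take a calcium-free baseline at +60 mV, switch the cytoplasmic face to 100 µM calcium, and then wash back to baseline. Keep the patches that show a reversible current and exclude the rest, just as you propose.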